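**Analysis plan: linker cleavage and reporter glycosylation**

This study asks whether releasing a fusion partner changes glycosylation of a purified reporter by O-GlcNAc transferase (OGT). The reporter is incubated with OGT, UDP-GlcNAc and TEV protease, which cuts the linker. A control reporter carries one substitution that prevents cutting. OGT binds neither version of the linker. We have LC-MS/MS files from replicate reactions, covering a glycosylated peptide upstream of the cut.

These data arise when trypsin releases the same peptide from reporter molecules bearing different numbers of sugars, giving a separate signal for each glycoform.

A cleavage-site substitution can distort such signals when one enzyme both cuts and modifies the substrate. In HCF-1, it tightens OGT binding and lowers nearby glycosylation, probably by trapping the enzyme, so docking mutants and site deletions are needed. Here, TEV does the cutting and OGT does not bind the linker. The substitution creates no trap for OGT, and we will use it as our uncleavable control.

1. We will confirm by gel electrophoresis that the original reporter is cut and the control stays intact.
2. We will divide each glycoform's signal by the summed signal of all forms of that peptide, including the unmodified form.
3. We will compare these fractions between reporters at matched concentrations and incubation times.

A reproducible difference beyond replicate variation will support an effect of cleavage. Similar distributions will indicate that releasing the partner has little effect on this peptide under these conditions.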